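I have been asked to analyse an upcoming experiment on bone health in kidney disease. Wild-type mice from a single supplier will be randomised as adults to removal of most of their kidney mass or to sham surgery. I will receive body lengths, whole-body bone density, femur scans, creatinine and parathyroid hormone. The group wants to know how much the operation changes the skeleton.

These numbers will come from ordinary animals whose kidney function is reduced surgically, after the skeleton has formed, with chance deciding which ones get the operation.

Do I need tissue validation first? I would if this were a conditional knockout. With floxed Fgfr1, γGT-Cre produces an excision signal in spine, thinly documented, that testing a long bone misses. Those mice also often have tail and vertebral malformations of unknown origin, which could distort length and whole-body density. For such an experiment I would want separate spinal PCR, tail inspection and spine radiographs before crediting the kidney.

But these mice carry neither Cre nor a floxed allele. There is no excision to look for and no transgene to control for. Any skeletal quirks present beforehand are allocated at random, and changes caused by the operation belong in the effect I am estimating.

I will compare operated and sham groups as usual, giving differences with confidence intervals, and use creatinine and parathyroid hormone to describe the renal impairment. No spinal excision assay is needed.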